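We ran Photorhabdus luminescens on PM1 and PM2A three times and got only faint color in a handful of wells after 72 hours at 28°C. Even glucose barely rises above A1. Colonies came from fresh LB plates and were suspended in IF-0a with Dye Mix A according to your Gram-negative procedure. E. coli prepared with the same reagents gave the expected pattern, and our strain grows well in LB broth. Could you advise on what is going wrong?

My best bet is the IF-0a I recommended, which can inhibit Photorhabdus growth and respiration even when it suits E. coli. Strains may differ, so confirm it on yours. I'd consider these causes, in order:

1. The fluid is inhibitory. Replace it with ammonium-free M9 salts (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8) plus 1X Dye Mix A.

2. Organic nitrogen is missing. Photorhabdus may be unable to use ammonium, so add Casamino Acids, trying 0.01%, 0.02% and 0.05%. Use the lowest level that works, because they also supply carbon and will color A1.

3. The inoculum is too light or sluggish. Use 24 to 48 hour colonies, suspend them gently, and compare the usual 85% transmittance with about 65%. Check the colony form on NBTA too, since primary and secondary variants can behave differently.

4. The dye is inhibiting the strain. Try half strength and a dye-free control.

You can separate these in one ordinary 96-well plate. Cross both fluids with the Casamino Acids levels, including none, both densities and the dye levels, each with and without 20 mM mannose, a good positive control sugar. Use 100 µL per well, keep the plate humid at 28°C, and read daily for four days. Weaker color in IF-0a than in matching M9 wells implicates the fluid, rescue by Casamino Acids in both points to nutrition, and growth only without dye points to the dye. Take the condition with the largest mannose signal over its control back to PM1 and PM2A.

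If M9 stays weak too, try 0.005 to 0.05% yeast extract or a vitamin mix containing nicotinic acid, though vitamins shouldn't normally be needed at 28°C. If the dye remains troublesome, omit it and score growth by OD600.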